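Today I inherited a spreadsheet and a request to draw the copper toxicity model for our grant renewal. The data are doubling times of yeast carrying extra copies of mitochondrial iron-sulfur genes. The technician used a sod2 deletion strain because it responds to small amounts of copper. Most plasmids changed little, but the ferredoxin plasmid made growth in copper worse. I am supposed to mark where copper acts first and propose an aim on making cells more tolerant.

A quick figure would exclude ferredoxin as the target and propose lowering it to improve tolerance, which could be exactly backward. Without SOD2, extra ferredoxin can become harmful, probably because its labile clusters release iron. Hosts lacking methionine sulfoxide reductases can lose the benefit too.

Switching to our most robust strain wouldn't settle things, since Hap1-proficient W303 can show no protection at all. I need a mild mitochondrial weakness with antioxidant enzymes intact, and Hap1-defective BY4741 provides that. Support for this choice is limited to ferredoxin and copper, and the spare-capacity explanation is unproven, so I'll include a HAP1-restored version. If protection disappears there, I'll keep the candidate and describe the tolerance aim as background dependent.

First I'll introduce the candidates on pCM190, leaving out doxycycline. The medium will be yeast nitrogen base with supplements and 2% glucose, where cluster assembly is still essential. Next I'll find a copper nitrate dose that clearly slows empty-vector cells without arresting them, starting around 0.6–1.1 mM. I need at least three independent runs at 30°C, with and without copper, begun from exponential cells at OD600 0.1. Each construct gets a rate, ln(2)/doubling time, an improvement over vector, and that improvement divided by its qRT-PCR fold overexpression.

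Then I'll challenge weakened alleles of the hits and key negatives with copper that barely affects wild type. That can expose a target even in W303.

An arrow from copper to a protein also requires direct damage, because a neighbor in the pathway may rescue. That means loading cells with iron-55, washing, incubating with and without copper, and counting immunoprecipitated label against recovered protein. The downstream arrow requires overexpression to restore an essential function, such as Rli1-dependent export of ribosomal subunits. Until those results arrive, both arrows stay dashed.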